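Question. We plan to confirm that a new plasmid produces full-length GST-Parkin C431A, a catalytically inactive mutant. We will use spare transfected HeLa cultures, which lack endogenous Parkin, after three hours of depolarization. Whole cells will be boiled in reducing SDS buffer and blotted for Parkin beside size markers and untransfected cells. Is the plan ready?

Model answer. Confusion with native Parkin is the usual concern, but these cells supply none.

The protein combines a mutation with a tag, and contacts added by a tag can mask a defect. Dimeric GST lets C431A gather on depolarized mitochondria without the ubiquitination feedback that GFP or HA fusions need, probably by bringing partners to each phospho-ubiquitin site. Similar clustering is used to trap transient E2 interactions.

That recruitment may well happen here, but it can mislead only a measurement that depends on location or association. Whole-cell lysis collects mitochondrial and cytosolic protein together, and boiling in SDS separates the dimers. The plan is ready. Run it unchanged, and look for a band near 78 kDa that is absent from untransfected cells.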